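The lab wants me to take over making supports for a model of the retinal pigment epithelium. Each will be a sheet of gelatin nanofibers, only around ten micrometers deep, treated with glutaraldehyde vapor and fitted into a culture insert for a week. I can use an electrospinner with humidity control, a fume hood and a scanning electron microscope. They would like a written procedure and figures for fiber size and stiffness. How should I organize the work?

The thinness of the sheet is what catches my attention. It may be hard to handle, and simply suspending it over aqueous glutaraldehyde can swell its fibers into a film. On a thick polyvinylpyrrolidone (PVP) fiber backing, gelatin keeps its fiber shape and diameter through 60–120 minutes over 15–25% glutaraldehyde. Perhaps the PVP soaks up water, perhaps it just pins the fibers in place, or perhaps gelatin needs no help for so short a time; I have no firm favorite.

1. I will make bare, foil-backed and PVP-backed gelatin in one session. One workable backing is about 175 µm of 1.3 MDa PVP, spun from 10% w/v in ethanol at 5 mL/h and 10 kV, at 30 °C and 20% relative humidity.
2. For the gelatin, I can spin about 11 µm of porcine type A, at 12% w/v in 90% v/v acetic acid, using 0.6 mL/h and about 15 kV.
3. Each sample gets its own identical closed jar in the hood, with 90 minutes over 25% v/v glutaraldehyde at room temperature. Backed gelatin then survives more than a week in buffered saline. An hour is insufficient, and 15% gives a day at best.
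4. I will mount dry, gelatin toward the cells, avoiding sharp bends because the PVP is now a brittle film. It has no amines to crosslink, so immersion can remove it.
5. To quench, I can use four hours in 2 M glycine, two buffered saline washes and a soak in medium.
6. I will compare fiber diameter and pore area as spun, crosslinked and washed. I will measure stiffness wet, without backing, since the dry stack is at least ten thousand times stiffer.
7. I will fix jar size, mat area and backing thickness, and reimage if the gelatin or crosslinker changes or the exposure lengthens.

If bare gelatin remains fibrous and mounts intact, it goes in the procedure. Otherwise, my default is PVP.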